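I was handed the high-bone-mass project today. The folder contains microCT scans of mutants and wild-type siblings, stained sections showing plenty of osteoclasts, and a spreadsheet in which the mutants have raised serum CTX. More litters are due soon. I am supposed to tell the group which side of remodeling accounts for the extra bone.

Ordinarily I would read raised CTX as active resorption and blame formation, but nearly inactive osteoclasts can coexist with two or three times normal CTX. I could divide by TRAcP 5b, except that faulty trafficking might lower that too. Evidence for the ratio is thin, so I would have to check it against cultures anyway.

I need a functional assay, then. If the scans show filled cavities, I will use spleens for both genotypes, about six each, collected before severe mutants start dying around weaning. Each well of a 24-well plate gets one million cells, 25 ng/ml M-CSF and 50 ng/ml RANKL, refreshed every second day. Mineral coatings take seven days. Bone slices take longer, but their medium CTX covers collagen digestion.

I will clear cells with 10% bleach and express resorbed area per multinucleated TRAP-positive cell, counted in sister wells. My cutoff must come beforehand from wild-type scatter. A mutant/wild-type confidence interval wholly beneath it means failed resorption, and overlap means more mice. Even with normal cultures, I need calcein evidence before claiming increased formation.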